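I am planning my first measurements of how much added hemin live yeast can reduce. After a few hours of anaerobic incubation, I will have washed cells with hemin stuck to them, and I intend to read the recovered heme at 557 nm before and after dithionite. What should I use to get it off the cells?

Strip the pellet with 10% pyridine in 0.2 M NaOH for just 1–2 minutes, centrifuge, and bring pyridine to 20% only in the separated supernatant. Stay anaerobic throughout. What matters is the concentration the yeast actually encounter. The customary 40% reagent drives the ferrous peak upward and exaggerates reduction, whereas 10–20% leaves it reasonably constant despite the alkali. Release of reductants by lysis is the suspected explanation, though it is unproven. Before adding dithionite, scan several times across 15 minutes to make sure your peak holds still.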